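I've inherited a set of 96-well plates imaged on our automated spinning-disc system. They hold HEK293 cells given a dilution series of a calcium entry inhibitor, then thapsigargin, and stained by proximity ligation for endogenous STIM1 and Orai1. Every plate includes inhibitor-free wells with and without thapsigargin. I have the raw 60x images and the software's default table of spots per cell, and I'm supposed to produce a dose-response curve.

These spots are amplification products formed where the proteins lie close together. Depletion clusters the proteins, so spots might swell without multiplying, leaving my count curve flat despite changing association. Labs get different answers here, for untested reasons, so I'll check our inhibitor-free wells first. I'll resegment with one threshold per experiment and splitting switched off, then export count, integrated intensity and mean spot area (total area over count). Whichever best separates stimulated from resting wells, plate after plate, is what I'll commit to before looking at any doses.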